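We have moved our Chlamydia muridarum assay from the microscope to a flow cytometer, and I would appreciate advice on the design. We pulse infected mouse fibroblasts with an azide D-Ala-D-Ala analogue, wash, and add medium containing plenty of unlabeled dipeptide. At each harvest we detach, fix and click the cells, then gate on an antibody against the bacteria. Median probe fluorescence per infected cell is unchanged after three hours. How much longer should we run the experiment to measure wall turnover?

Run a shorter experiment with synthesis stopped before you try a longer one. The cytometer sums the label in each host cell, and that sum stays level if probe retained after washing enters the wall as quickly as label leaves. Your unlabeled dipeptide may barely slow this process.

Start by checking that 125 µM MP265, a reversible MreB inhibitor, reduces labeling to background when added with the probe. Then compare inhibitor, vehicle and dipeptide chases at 0, 5, 15, 30, 45 and 60 minutes, and hourly afterward. Keep the inhibitor in that arm's harvesting solutions so that labeling cannot resume before fixation.

Release additional wells after an hour of inhibition and collect them 30 and 60 minutes later. A rebound in probe-free medium demonstrates an internal supply of label.

Subtract the signal of infected cells that received no probe, fit the blocked series to A·exp(−kt) + C, and report ln(2)/k as the half-life during arrest. Check antibody signal and viability for bacterial loss, and confirm with a second inhibitor.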